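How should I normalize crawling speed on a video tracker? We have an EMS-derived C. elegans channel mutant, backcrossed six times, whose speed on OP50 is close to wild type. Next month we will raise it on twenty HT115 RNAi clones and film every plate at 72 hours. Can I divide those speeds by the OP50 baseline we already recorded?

You need an empty-vector HT115 baseline from a line validated on that food. A background mutation can do almost nothing on OP50 yet severely impair growth and movement on HT115, with no RNAi involved. The mutation in the copper importer *chca-1* carried by RB2355 behaves this way. Your tracker could end up measuring sluggish larvae where you expected adults.

1. Bleach the mutant and wild type, and place eggs on OP50 and on pure empty-vector HT115. Avoid chunking, because as little as 1% OP50 can conceal the defect. Time growth to mid-L4 in three replicates of more than 50 worms, allowing five days or longer. Film at matched stages.
2. Include an independent allele of comparable strength, ideally a CRISPR deletion in your wild type if yours is a null. If only your stock struggles, suspect its background and consider switching alleles.
3. To keep the original, establish several homozygous outcrossed lines. A second mutation at recombination fraction r survives n selected meioses with probability (1 − r)^n. Six rounds leave about a 2% chance if it is unlinked, but 74% at 5 cM.
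4. Retest each line on pure HT115, maintaining siblings on OP50. Choose lines that carry your allele and match the independent one. This comparison matters most, since your lines could all share a linked mutation.
5. If a delay remains, try 10 µM copper chloride. Rescue suggests copper deficiency without identifying a gene. Map and sequence the cause, confirm it by transgenic rescue, and genotype both loci to select recombinants. Supplementing the tracking plates would merely hide it.
6. Now set the filming time, normalize to the same genotype on empty vector, and confirm hits with the second allele.

This warning rests on one gene in one stock, so yours may well pass. A diet effect shared by both alleles and rescued by the channel gene belongs in your baseline.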